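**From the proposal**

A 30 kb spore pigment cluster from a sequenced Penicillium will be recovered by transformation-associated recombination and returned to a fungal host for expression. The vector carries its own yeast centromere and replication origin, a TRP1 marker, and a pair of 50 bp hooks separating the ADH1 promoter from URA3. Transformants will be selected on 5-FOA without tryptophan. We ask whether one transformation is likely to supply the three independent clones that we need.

**Colleague's comments**

Readers may wonder whether the fungal insert can replicate in yeast, but the vector supplies an origin. My reservation is about a dimension chosen to suit the screening system, although it also governs the reaction being screened. Such compromises are easily missed, because they give reassuringly low background even when the desired product is hardly being formed.

That dimension is hook length, since only about 130 bp fits between this promoter and its gene. Short hooks do succeed with some clusters, yet with Streptomyces DNA they can yield nothing over repeated attempts. Poor recombination is the probable explanation. For fungal DNA this is only a suspicion, but your forecast may be too high, and the expression work would then have no starting material.

You can have much longer homology without giving up 5-FOA. Amplify roughly 1 kb from each boundary, taking in the outer genes' full upstream regions and staying within the genomic fragment. Place one arm before the promoter and the other after URA3, both oriented as in the chromosome. Leave just a short linker between promoter and gene, and linearize within it. Before promising three clones, run this construct beside the proposed one with 0.1–0.2 µg vector and 2–4 µg digested DNA. PCR of both junctions and the middle should show which design delivers.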